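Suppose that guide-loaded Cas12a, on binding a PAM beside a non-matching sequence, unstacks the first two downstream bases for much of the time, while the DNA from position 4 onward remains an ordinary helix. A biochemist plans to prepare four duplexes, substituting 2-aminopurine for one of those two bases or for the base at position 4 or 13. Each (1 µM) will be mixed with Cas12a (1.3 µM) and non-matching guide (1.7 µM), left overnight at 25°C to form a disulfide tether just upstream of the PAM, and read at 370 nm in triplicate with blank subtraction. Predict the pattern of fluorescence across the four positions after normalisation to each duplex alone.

It helps to follow one of your duplexes through the night. While it is free, its 2-aminopurine is stacked and strongly quenched. Cas12a loads the excess guide, visits the PAM and eventually becomes tethered beside it. From then on, the duplex rebinds quickly whenever it lets go, and its first two downstream bases spend much of their time unstacked, where they fluoresce more brightly. This is a continuing equilibrium, so it should still be operating in the morning.

Could the duplex be digested while it waits? Released 2-aminopurine is bright enough that even several percent digestion could matter. However, the non-matching guide leaves the nuclease essentially unactivated, and an occasional nick would not release the probe. Substantial digestion is unlikely, and would also brighten positions 4 and 13.

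Once unstacked, the base might meet a quenching aromatic residue, but it would have to stay about as quenched as it was inside the helix to erase the increase. Unequal increases are more plausible. During the reading, the protein's tryptophans also emit at 370 nm, so the blank for the complexes should contain matching protein and guide, which removes that contribution.

You should see normalised fluorescence clearly above 1 at positions 1 and 2, perhaps severalfold as a rough estimate, and near 1 at positions 4 and 13. Incomplete tethering would shrink the increases without changing the pattern. Which of the first two rises more depends on its neighbours and protein contacts, so their ranking need not reflect time spent unstacked.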